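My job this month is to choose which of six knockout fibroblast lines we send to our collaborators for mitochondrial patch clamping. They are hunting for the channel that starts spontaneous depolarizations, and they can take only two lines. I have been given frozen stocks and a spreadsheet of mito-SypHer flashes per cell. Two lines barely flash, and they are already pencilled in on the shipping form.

That shortlist could send them after the wrong proteins. They need lines that fail to start depolarizations, but the spreadsheet records the pH response that follows. Its counts are the product of depolarization frequency and coupling, the share of depolarizations producing a flash. Either could have collapsed.

Before shipping, I will film all six lines and the parent in 20 nM TMRM at 37°C, collecting both colors concurrently every second. I will locate abrupt, reversible TMRM losses first, then ask whether SypHer rises at the same spot within about a frame. With 60–200 losses per line, where obtainable, over three or more sessions, I can tabulate losses per minute and coupling for each cell.

I will rank candidates by reduced depolarization frequency, provided they are healthy, polarized and bright enough in both channels. A line with normal frequency and poor coupling belongs in a project on the pH response.

Published experience is inconsistent, so I will trust the coupling values only if the parent comes out near 90% or higher.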